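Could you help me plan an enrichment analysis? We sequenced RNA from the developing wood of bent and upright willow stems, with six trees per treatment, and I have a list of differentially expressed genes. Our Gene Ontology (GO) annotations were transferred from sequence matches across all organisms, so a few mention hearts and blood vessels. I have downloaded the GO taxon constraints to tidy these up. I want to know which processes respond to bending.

Use those constraints only to flag terms for review. Deleting forbidden terms with their descendants and regulators could erase the biology you sampled. Regulation of vasculature development is curated for plant genes, although the process it regulates has been restricted to vertebrates.

Start from terms with experimental support in any green plant, since willow alone has too few. Add plant-only terms, then all ancestors, noting what introduced each. Read the annotations behind every constraint conflict. Keep real plant processes, reject apparent predictions carrying manual evidence codes, and recompute the ancestors. Circulatory system development may enter through a valid term. Hiding it from reports while keeping it in the graph is sensible, though untested.

Next, replace each willow annotation outside this set with its most specific allowed ancestor on every upward path. Save the originals and regard the replacements as hypotheses.

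Before testing enrichment, justify each lost experimental annotation, trace remaining animal terms to their sources, and restore valid plant functions excluded for lack of annotation. Use the same revised annotations for your gene list and background.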